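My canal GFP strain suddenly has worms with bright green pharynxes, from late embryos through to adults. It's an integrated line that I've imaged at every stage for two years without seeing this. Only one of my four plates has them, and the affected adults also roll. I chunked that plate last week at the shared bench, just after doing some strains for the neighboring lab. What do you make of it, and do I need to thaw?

This is almost certainly contamination with one of the neighboring lab's strains, and you probably don't need to thaw. A green pharynx and rolling are the signatures of two common transformation markers, myo-2::GFP and rol-6(su1006). Both appearing together, on one plate, just after you handled their worms, points to carryover on the spatula or a plate mix-up. A change in your integrant wouldn't plausibly produce both.

I'd discard that plate and anything derived from it. Picking normal-looking worms off it isn't safe, because the visitors may have lost an extrachromosomal array or mated with yours. Then do the following.

- Check the other three plates under fluorescence for green pharynxes, including in embryos and young larvae, where rolling won't help you.
- From a clean plate, preferably one not handled in that session, single five or so L4 hermaphrodites with the usual canal pattern.
- Look at their progeny after about four days at 20°C. Keep a plate on which every animal has canal GFP and none rolls or has a green pharynx, and make that your working stock.

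If you want confirmation, ask the neighbors whether any of those strains carries the two markers, and look at a few rollers before you throw the plate out. Rollers without canal GFP are simply their worms, whereas rollers with it suggest mating. It is worth telling them anyway, since the same slip could have mixed their strains with each other.

Thaw only if none of your plates gives a line that breeds true, or if the canal pattern itself looks different. Your earlier imaging is unaffected, but repeat anything done with animals from that plate since last week.

For future chunking, dip the spatula in ethanol and flame it between strains, and keep only one strain open at a time.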